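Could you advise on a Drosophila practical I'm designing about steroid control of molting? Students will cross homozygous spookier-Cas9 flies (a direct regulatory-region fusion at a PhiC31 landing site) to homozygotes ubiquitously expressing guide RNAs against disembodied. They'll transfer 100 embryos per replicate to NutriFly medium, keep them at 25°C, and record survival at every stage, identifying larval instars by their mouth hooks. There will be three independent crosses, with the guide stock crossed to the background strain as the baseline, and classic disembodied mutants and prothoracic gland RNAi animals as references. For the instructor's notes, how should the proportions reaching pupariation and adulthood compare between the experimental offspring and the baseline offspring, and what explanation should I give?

Disembodied encodes a cytochrome P450 required to make ecdysone. Every experimental embryo inherits both Cas9 and the guides, but the spookier sequence confines cutting essentially to the prothoracic gland. Classic null mutants die as embryos because they lack the hormone made before that gland is functional. Your animals retain this early supply and should hatch, then run short of ecdysone when the gland must drive molting and pupariation.

The baseline lacks Cas9, so could Cas9 itself be damaging the gland and causing the arrest? One copy would have to block development, yet the parental stock carries two and develops into fertile adults. That makes it an implausible explanation for widespread arrest in the offspring.

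Editing varies among cells, and some repairs preserve function, so students may find arrest spread across instars, with lingering larvae and occasional escapers. Mouth hooks will identify the stage even when body size is misleading. The RNAi animals should also arrest after hatching, at a stage that depends on knockdown strength.

For the notes, expect most baseline embryos, roughly 70 to 90% allowing for handling losses, to pupariate and become adults. Few experimental offspring should pupariate, and very few or none should reach adulthood. The explanation is that disrupting disembodied in the prothoracic gland removes the ecdysone pulses needed for molting and metamorphosis.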